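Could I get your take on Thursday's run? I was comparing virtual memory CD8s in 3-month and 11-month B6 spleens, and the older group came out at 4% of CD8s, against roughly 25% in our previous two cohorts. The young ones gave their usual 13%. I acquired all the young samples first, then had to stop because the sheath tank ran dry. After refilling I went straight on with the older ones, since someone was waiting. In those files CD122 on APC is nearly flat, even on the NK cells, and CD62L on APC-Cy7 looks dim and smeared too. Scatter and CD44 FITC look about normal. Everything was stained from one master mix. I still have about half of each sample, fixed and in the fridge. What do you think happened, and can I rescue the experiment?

My best bet is that air entered the fluidics when the tank ran dry, and your samples are probably fine. Air in the sheath filter alters flow and shifts the timing between lasers, so red laser signals (APC and APC-Cy7) fall while blue laser scatter and FITC survive. Flat CD122 on NK cells shows the 4% is technical, and the shared master mix argues against staining.

Plot APC against time in the older files. Erratic or recovering signal supports air, though a steady loss doesn't exclude it. A failing red laser is the less likely alternative.

Rerun as soon as possible, keeping the tubes cold and dark. First bleed the sheath filter, prime twice, run sheath for ten minutes, and pass QC beads, checking laser delay. If the red channels still look poor, call the core staff or switch instruments. Then test a little of one young and one older sample. If NK CD122 is back, acquire both groups in alternating order, so storage affects them equally.

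APC-Cy7 degrades after fixation and spills into APC, so use similarly fixed and stored compensation controls if available, and check that the young mice still give about 13%. If only the older tubes stay flat, you'll need fresh mice, as restaining fixed cells is unreliable. Exclude Thursday's older files either way.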